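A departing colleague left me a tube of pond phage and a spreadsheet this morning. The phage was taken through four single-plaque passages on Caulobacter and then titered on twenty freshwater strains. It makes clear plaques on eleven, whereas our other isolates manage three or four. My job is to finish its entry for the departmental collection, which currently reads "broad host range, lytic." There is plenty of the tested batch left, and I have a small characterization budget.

Any strain that supports any phage in a tube can score positive in a plaque assay. Those eleven positives could come from one versatile phage or from two narrower ones. Four passages do not settle this, since unrelated phages can persist together through repeated picking. Even "lytic" is uncertain, because a lytic companion could hide a temperate phage's behavior. I have no good estimate of how common mixtures are, so I should test this batch directly.

The budget goes first to sequencing the tested batch. I want a de novo assembly and an explanation for every contig with substantial coverage. Two independent phage genomes would indicate a mixture, once reads spanning doubtful regions have excluded assembly errors. Even with one contig, I should scan for mixed bases in case near relatives have merged.

Next comes electron microscopy. I'll plot capsid width and full tail length for many undamaged particles and see whether they cluster. A pooled mean could describe a particle that does not exist, while measuring only sheaths could split one phage into contracted and extended forms.

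Should two genomes and two shapes appear, I can pair them tentatively through their tape measure genes, using long tail / short tail ≈ long gene / short gene. A gene half again as long predicts a tail about half again as long. This only helps when both phages have tails and the gap clearly exceeds the scatter, as even close relatives can give different measurements.

Then I'll tie the spreadsheet to the genomes by running genome-specific PCR on plaques from each of the eleven strains, alongside uninfected lawn. I'll also check the strain names, especially any based on partial 16S alone. A mixture would mean trying different hosts to separate the phages, verifying the new stocks and repeating the panel.

If genome, particles and plaques all point to one phage, I can credit it with the range, accepting that trace contaminants may be missed. For today, the entry will read, "The plaque-purified lysate formed plaques on eleven strains. Purity has not been independently confirmed."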